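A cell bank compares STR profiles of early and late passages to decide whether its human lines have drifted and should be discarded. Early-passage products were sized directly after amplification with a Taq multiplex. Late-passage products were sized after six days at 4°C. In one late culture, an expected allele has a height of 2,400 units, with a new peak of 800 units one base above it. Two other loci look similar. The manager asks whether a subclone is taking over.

Reamplify the late-passage DNA, size a portion at once, and stabilize the remainder immediately before making any decision about the culture.

**1. Why do the present peaks not establish a subclone?**

Passage number and storage time changed together. Polymerase left in a refrigerated reaction can lengthen the already A-tailed allele, N, by a further untemplated base. The apparent converted share, using heights H, is H(N+1)/[H(N) + H(N+1)]. Here that is 800/3,200, or 25%, which is plausible from six cold days alone. With warmer storage, N can disappear, and the lone remaining peak would mimic a completed takeover. Sizes must therefore always be checked against a fresh run.

**2. What should change at the bench?**

The decisive change is to halt the enzyme when cycling ends. Use a −20°C freezer, three volumes of formamide, or a final EDTA concentration near 3 mM. Do not settle for 1 mM, which binds too little magnesium. Protection beyond a week or so needs verifying.

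Next, limit Taq and final extension to the amounts that just remove incompletely tailed N−1 fragments, since any surplus promotes N+1. If primer details are available, examine the unlabeled primers' 5′ ends. Terminal bases rank G ≥ A > C > T in encouraging the addition, without reliably identifying affected loci. Dropping a tail designed to boost adenylation can suppress it.

**3. What evidence would settle the manager's question?**

Divide the new product into untreated and stabilized portions, store them for six days, and recalculate the share at each locus. A real variant should be present from the first injection. A peak that grows only without stabilization points to enzyme activity, and its survival after fresh formamide and heat weighs against strand folding. This local test is needed because the effect is documented for few assays and varies with primers and master mix. Judge drift solely from fresh or promptly stabilized profiles.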